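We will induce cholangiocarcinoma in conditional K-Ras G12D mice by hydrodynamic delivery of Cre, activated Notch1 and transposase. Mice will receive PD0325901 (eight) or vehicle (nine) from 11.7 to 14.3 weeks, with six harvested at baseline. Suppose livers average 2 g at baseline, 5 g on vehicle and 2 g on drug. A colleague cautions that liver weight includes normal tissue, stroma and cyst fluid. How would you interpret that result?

Your colleague is right about what goes on the balance, so it helps to ask how much each component could contribute. A normal adult mouse liver weighs roughly 1 to 1.5 g. Your baseline livers therefore carry perhaps 0.5 to 1 g of excess mass, and the vehicle livers 3.5 to 4 g.

Could the drug or dosing simply shrink normal liver? MEK inhibition can reduce food intake, and glycogen loss lightens a liver, but that would plausibly account for a few tenths of a gram. Even removing all the normal tissue would not explain a 3 g gap. The hydrodynamic injection causes swelling and injury, but these resolve within days to a week or so and are shared by all groups. Vehicle and dosing stress are also matched between the final groups, and ordinary vehicles do not more than double liver mass.

Fluid and stroma deserve more thought, because these biliary tumours can be cystic and fibrous, and the drug could reduce secretion or stromal expansion. Both are part of the lesions, however. For fluid alone to explain the result, nearly all of the 3 g gain would have to be liquid, with tumour cells growing equally in both arms. That is unlikely when you are inhibiting a pathway directly downstream of the driving K-Ras. Some contribution is likely, so weigh the livers intact and blotted consistently, before cutting lets the cysts drain.

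I would read your result as strong suppression of tumour progression, with overall burden held at about its starting level over the 2.6 weeks. It does not demonstrate regression, or tell you whether cells stopped dividing or died as quickly as they were produced. Liver-to-body weight ratios and CK19-stained sections will refine how much viable tumour remains, but I would expect them to support the same conclusion.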